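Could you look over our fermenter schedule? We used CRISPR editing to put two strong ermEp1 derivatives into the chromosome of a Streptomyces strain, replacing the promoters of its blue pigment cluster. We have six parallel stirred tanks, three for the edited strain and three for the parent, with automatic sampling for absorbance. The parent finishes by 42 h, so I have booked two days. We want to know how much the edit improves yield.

A two-day result could label a successful edit a failure. Production under ermEp1 derivatives may start around 12 h late and carry on for days after the parent finishes. That estimate comes from a narrow base and may differ in your tanks, so let the run test it.

Book at least 96 h, with room to extend. Collect pigment and dry biomass samples every 12 h, and program additional draws at 15, 18, 21 and 27 h. State onset as lying between the last blank and the first detectable pigment. Stop each strain only when its curve flattens or falls, then compare maximum titers and report the time each took.

In parallel, grow reporter fusions for the old and new promoters in the same host and medium. At each sampling, subtract promoterless activity and divide by dry biomass. This distinguishes when a promoter works from how strongly it works. Save RNA to verify the cluster follows suit.

Finally, make both single edits and try a strong promoter with a near-native partner. Two strong ones can unbalance the pathway.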